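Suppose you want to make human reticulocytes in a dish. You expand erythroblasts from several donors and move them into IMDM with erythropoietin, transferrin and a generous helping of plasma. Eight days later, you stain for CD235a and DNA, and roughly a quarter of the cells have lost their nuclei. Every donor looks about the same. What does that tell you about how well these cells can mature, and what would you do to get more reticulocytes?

It tells you how they mature in IMDM by day 8. Your donors all shared that base, so their agreement cannot rule it out as the limit. Its nutrients and salts differ from those in blood, and even 10% plasma does not compensate.

So change the base before tuning supplements. In human plasma-like medium, or HPLM, you can expect roughly twice the day 8 enucleation, and more cells too. Add just 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. The serum mainly supplies cholesterol. Refresh on days 3 and 6, and harvest around day 8.

This advice rests on limited evidence, and nobody knows which ingredients are responsible, so check it. Split cells from at least three donors between the two bases, matching supplements, density and feeding. For each, multiply the viable count by the enucleated fraction and divide by the cells seeded. Choose on that yield. Until then, report your rate with its medium and day, and flag the base as a likely limitation, remembering that longer IMDM protocols can enucleate well.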